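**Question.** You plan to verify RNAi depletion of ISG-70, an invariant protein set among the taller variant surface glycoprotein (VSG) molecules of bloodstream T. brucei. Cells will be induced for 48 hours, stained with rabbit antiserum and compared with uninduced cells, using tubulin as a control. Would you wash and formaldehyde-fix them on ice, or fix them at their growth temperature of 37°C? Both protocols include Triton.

**Model answer.** Loss of binding is to stand for loss of protein, although the target is hemmed in by other molecules. Neighbours can deny a probe entry, and the result then imitates depletion. Something similar is seen on blots of intact membrane channels, where even a polyclonal serum can miss an assembled complex, possibly because its sites are buried.

Here the neighbours are VSG. If they block access, induced and uninduced cells will both be dark, and a successful knockdown will be indistinguishable from a failed one. Tubulin stains in permeabilized cells at either temperature, so the antiserum might wrongly be blamed.

The first protocol is better. ISG-70 is undetectable after fixation at 37°C, apparently because the warm coat becomes cross-linked into a barrier that detergent leaves standing. The cells must be cold before formaldehyde arrives. Dilute both cultures with five volumes of ice-cold buffer, including 10 mM glucose to discourage VSG shedding. Pellet at 4°C, wash and resuspend cold, and add an equal volume of cold 6% paraformaldehyde. Hold at 0°C for 10 minutes, and require clear uninduced staining before scoring depletion.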